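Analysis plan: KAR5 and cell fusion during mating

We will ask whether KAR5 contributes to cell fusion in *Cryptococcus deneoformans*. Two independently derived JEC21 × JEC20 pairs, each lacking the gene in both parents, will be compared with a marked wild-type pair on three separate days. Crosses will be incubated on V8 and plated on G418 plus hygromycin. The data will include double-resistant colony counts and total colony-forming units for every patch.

Fusion will be judged by fluorescent mixing in tube-joined pairs. One parent in each cross will carry Nop1-GFP, with each parent resistant to only one drug, tag marker included. At 24 hours we will score about 100 joined pairs per cross, divide those with signal in both cells by the total scored, and compare with that day's wild type.

Colony yield will be reported separately. In this background, deleting KAR5 from both parents reduces it to roughly a third without a matching fall in fusion among joined cells.

The reason is unsettled. Nuclear fusion is reduced in such crosses, and the affected products may stop growing or die. Alternatively, the mutants may form fewer pairs. We will therefore not estimate survival from the difference between assays. As an exploratory step, we will split patches to compare pairs per total cells and colonies per fused pair. Scarce pairs will prompt complementation tests, while fewer colonies per fused pair will be called reduced recovery after fusion.

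The decision rule is the same under either explanation. We will conclude that joined cells fail to fuse only if mixing is below wild type.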